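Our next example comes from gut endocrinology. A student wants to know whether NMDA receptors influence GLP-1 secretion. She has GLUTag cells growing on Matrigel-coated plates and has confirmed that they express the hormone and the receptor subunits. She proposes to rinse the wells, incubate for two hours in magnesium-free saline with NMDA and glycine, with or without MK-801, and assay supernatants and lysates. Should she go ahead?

Some of you will hesitate over that saline, so recall when it causes trouble. Established primary crypts can detach rapidly without magnesium, even when calcium is supplied. Their hormone then goes missing from the lysate, and percentage secretion looks too high. With those cultures, you would keep magnesium unless a pilot justified using less.

But look at what is in her wells. She has GLUTag cells, which maintain normal viability and basal secretion without magnesium. Leaving it out removes the block that would otherwise hide much of the receptor's activity at resting potential. Her buffer is the right choice, and she has no need for a magnesium titration.

So yes, she should proceed. She runs vehicle and antagonist-only wells in the same saline, spins the supernatants, and looks over the cells as she would in any assay. She divides the hormone in the supernatant by the sum in supernatant and lysate, multiplies by one hundred, and compares treatments, remembering that an antagonist may move secretion in either direction.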